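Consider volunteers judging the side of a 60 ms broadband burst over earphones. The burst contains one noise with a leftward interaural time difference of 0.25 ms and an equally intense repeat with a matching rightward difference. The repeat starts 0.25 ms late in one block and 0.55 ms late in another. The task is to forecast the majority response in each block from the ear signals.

Plot the level difference between the ears at every frequency. In the first block, delay matches the interaural time difference and no frequency favors the left, so forecast right. In the second, the advantage switches repeatedly between ears, so forecast left, the leading side. Judging from 500–750 Hz alone misleads, because that region strongly favors the right. Although long-term phase is balanced, the overlapping portion also pulls toward the lead. A plausible, unproven reason is that listeners stress moments when each band's envelope grows, and timing then tends to favor the earlier noise.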